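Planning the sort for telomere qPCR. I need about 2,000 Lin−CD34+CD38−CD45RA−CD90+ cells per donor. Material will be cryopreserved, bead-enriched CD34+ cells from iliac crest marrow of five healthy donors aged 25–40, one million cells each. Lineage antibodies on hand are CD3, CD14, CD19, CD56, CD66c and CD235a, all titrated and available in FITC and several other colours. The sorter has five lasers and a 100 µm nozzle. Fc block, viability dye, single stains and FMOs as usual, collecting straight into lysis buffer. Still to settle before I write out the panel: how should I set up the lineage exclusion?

I only need to reject lineage-positive cells, without knowing which lineage they belong to, so separate colours would have to earn their place. They would if one of these antibodies also stained the cells I want and needed its own threshold. CD3, CD14, CD19, CD56 and CD235a mark committed or mature populations. CD66c is the less usual member, but in healthy marrow it belongs mainly to granulocytic differentiation. Its appearance on CD34-positive leukaemic blasts isn't relevant to these donors, and I have no good reason to expect it to remove my CD38-negative, CD90-positive cells.

Would pooling in FITC treat the five samples unequally? They will vary in bead purity and thaw damage, and dying or myeloid cells fluoresce more in that channel. Those are cells I want to lose anyway. Six antibodies add some background together, but they are titrated, Fc receptors are blocked, and I will have both the FMO and the main CD34-positive population to place the gate. Any mature cell that slipped through would still have to pass four more markers, and a few strays would barely shift an average telomere signal from 2,000 cells.

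The harder boundaries are CD38 and CD90. Spreading lineage antibodies over several detectors would use up good fluorochromes and add spillover just where I need resolution. With five lasers, I can keep FITC on blue, excite CD90-PE with yellow-green and put CD38-APC on red, leaving violet and ultraviolet for the rest.

Nor does yield argue for loosening the exclusion. If half the million cells survive thawing and washing, and even one percent fit the phenotype, I have 5,000 before sorting losses. A poor vial could be tight, but rearranging lineage colours wouldn't rescue it.

I'll pool all six in FITC at their titrated amounts as one dump channel and take the negative population from live singlets. I'm comfortable enough with that to write out the panel now.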